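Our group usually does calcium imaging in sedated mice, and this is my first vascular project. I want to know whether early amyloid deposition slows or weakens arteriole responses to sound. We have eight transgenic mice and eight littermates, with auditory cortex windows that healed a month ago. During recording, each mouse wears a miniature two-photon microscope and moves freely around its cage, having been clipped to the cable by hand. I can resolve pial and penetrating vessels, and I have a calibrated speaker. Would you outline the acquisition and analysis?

Your current setup suits the question, so use a standard awake protocol.

The thing to watch for when a calcium laboratory turns to vessels is chlorprothixene. It can leave wide-field neuronal responses looking fine while suppressing almost all evoked dilation, which hides differences between groups. Where immobilisation is essential, about 1% isoflurane without that sedative gives a delayed but intact or enhanced response, though levels beyond roughly 1.5% may blunt it. Your mice are connected by hand and move freely, so no sedative or anaesthetic is acting, and you have nothing to replace.

1. Let each mouse settle after connection, until resting diameter is steady.
2. Find the area that responds to sound, and separate arteries from veins by their branching and flow direction.
3. Sample similar diameters and depths in both genotypes. This matters for your timing question, because segments 250 µm deeper can respond around 0.2–0.5 seconds sooner.
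4. Begin with 2 seconds of white noise at 80 dB, checking the level across the cage. Interleave silent trials.
5. Use a few pilot recordings to fix the peak window and a gap long enough for full recovery.
6. Track movement, and discard trials with locomotion or focus shifts by the same rule for all animals.
7. From each vessel's mean trace, take 100 × (peak diameter − baseline diameter) / baseline diameter. Record baseline diameter, onset time and peak time alongside it.
8. Verify that littermates dilate distinctly more to noise than to silence, then test the genotype effect with mice as the replicates.

What is known about the drugs rests on little evidence, and laboratories do not all agree. If you later add a sedated session, check the regimen in this mouse line against your awake recordings before relying on it.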